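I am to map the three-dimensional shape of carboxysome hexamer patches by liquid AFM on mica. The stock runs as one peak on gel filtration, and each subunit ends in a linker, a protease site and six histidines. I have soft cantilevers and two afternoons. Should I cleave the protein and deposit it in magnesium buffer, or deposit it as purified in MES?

Aggregates would be the usual concern in a height map, but the single peak gives me little reason to expect them.

The real difference between these routes is how the specimen is held. I want the shape of something held together by weak contacts, and I have to attach it to something rigid and flat. If attraction across its whole underside outweighs its preference for bending, it can take on the shape of the support.

Cleaved hexamers may not assemble on negatively charged mica at all. Magnesium and extra protein can bring them down, but the sheets can then be flat, probably because they adhere directly. I could end up calling a curving protein planar. The positively charged tails probably suspend the sheet just clear of the mica, with enough slack to bend.

So I will keep the tag and linker as a tether. I'll deposit 50–100 ng in MES at pH 6.5, where the histidines carry more charge, and leave out divalent cations. Then I'll rescan for up to an hour, aiming for islands with bare mica between them, and take cross-sections through single patches. If nothing binds, I'll drop to pH 6.0 or add a little protein before trying magnesium.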